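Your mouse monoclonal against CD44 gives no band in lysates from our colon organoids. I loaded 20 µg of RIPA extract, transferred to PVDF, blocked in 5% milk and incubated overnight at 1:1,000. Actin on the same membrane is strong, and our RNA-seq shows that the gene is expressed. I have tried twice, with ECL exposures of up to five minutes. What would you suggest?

I'd first try nonreducing conditions. Many CD44 monoclonals recognize a disulfide-dependent epitope in the extracellular domain, which DTT or mercaptoethanol destroys. Run 30 to 40 µg with and without reducing agent, in well-separated lanes, heated at 70°C for ten minutes. Include HeLa lysate as a positive control for human CD44, and check that the clone is listed for westerns and your species, since many antibodies to human CD44 miss the mouse protein.

The next possibility is poor transfer. Standard CD44 runs at 80 to 95 kDa, but colon organoids often express glycosylated variants that smear from about 130 to over 200 kDa, so strong actin tells you little. Use a gradient gel, wet transfer overnight at 30 V in the cold with 10% methanol, and probe the uncut membrane.

Harvesting can also lose the signal. Trypsin can cleave CD44, and residual Matrigel inflates the protein assay, so release the organoids with cold recovery solution and wash well before lysis.

If only the nonreduced lanes work, simply keep those conditions. If HeLa works but the organoids don't, focus on harvesting and transfer, and check that the epitope is present in your variants. For that, ask us for the entire immunogen sequence to align against them, since an immunogen can extend beyond the listed domain into alternatively spliced sequence. If everything is blank, send us the images and lot number, and try a pan-CD44 antibody against the cytoplasmic tail.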